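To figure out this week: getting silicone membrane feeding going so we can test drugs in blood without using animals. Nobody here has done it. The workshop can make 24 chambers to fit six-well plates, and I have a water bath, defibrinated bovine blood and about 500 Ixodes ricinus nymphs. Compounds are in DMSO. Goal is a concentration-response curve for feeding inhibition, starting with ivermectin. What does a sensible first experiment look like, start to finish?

I'd start with six drug-free chambers, aiming for 50% engorgement, because attachment is the hard part.

- Make 50 to 70 µm membranes from silicone-impregnated lens paper, cure, leak-test, and add animal hair and hair extract.
- Use 15 nymphs per chamber, a 37°C bath and over 80% humidity.
- Supplement blood with 2 g/L glucose, 1 mM ATP and 5 µg/mL gentamicin, replacing 3 mL per well every 12 hours, weekends included.
- Next, run four chambers each at 0, 0.1, 1, 10, 100 and 1,000 ng/mL ivermectin, all in 0.1% DMSO.
- Record attachment, deaths, engorgement and weights over ten days, then fit proportion engorged against log concentration, with chambers as replicates.

If attachment is poor at 48 hours, I'd try thinner membranes first.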